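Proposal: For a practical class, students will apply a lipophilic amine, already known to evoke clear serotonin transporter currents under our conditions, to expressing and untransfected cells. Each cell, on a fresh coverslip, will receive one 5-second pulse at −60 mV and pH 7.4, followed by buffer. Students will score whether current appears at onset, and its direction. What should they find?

Review: The stimulus here can diffuse into the cell being measured. Such compounds accumulate during exposure and escape afterwards, distorting both the size and the duration of a response. At this transporter that can mean low maxima and lingering currents. The effect is not found consistently across laboratories, so a kinetic project should check for it, working at pH 5.5 and testing whether saturating blocker abolishes the lag behind serotonin.

Accumulation may well occur in your class too, but it cannot change the scores. Every cell starts free of amine, the onset current is known to be visible, and nobody will interpret its amplitude or decay. Expect inward current in expressing cells and no transporter current in the controls. Run the exercise as written, at pH 7.4 with an ordinary wash.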